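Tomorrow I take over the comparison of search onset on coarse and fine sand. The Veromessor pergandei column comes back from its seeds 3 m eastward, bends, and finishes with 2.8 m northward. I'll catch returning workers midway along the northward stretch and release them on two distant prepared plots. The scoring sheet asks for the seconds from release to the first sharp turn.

The bend gives me a moment's pause. Had I been collecting at the seeds, I'd expect the first turn to put the ants roughly onto north, with scatter delayed until another turn, and I'd need to test those later headings. My collecting spot is already on the last straight, though. Following the trail and aiming for the entrance both mean going north, and no leg is left for them to switch onto. The ordinary criterion is reasonable here, so I'll use the sheet unchanged on both sands.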